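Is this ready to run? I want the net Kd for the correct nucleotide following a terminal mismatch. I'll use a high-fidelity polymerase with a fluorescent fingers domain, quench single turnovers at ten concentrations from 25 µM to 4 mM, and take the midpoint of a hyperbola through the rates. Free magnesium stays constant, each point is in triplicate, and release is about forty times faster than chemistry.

Best answer: Your analysis builds in exactly one concentration-dependent event, and nothing in the experiment tests that. When a built-in assumption is wrong, the adjustable numbers shift to cover for it, often with excellent residuals. In muscle MRI, fixing water's free diffusivity too high makes the fitted fibres too thin, although their diameters still look believable.

Your adjustable number is the midpoint, K½. Should extra nucleotide speed up an already occupied enzyme, K½ would move upward and you would report binding as weaker than it is. A tidy hyperbola can have its midpoint some four- to thirteenfold above the net Kd despite fast release. This is known for just one polymerase and mismatch, and a second, weak nucleotide site is only a proposed explanation.

So add a binding measurement. Block chemistry with a dideoxy primer and titrate your fluorophore from well below 25 µM, correcting for dilution and inner-filter absorption. Run stopped-flow series with both dideoxy and normal primers to expose any effect of the missing hydroxyl. Fit these globally with the quench data, and report net Kd and K½ separately. If you can only do the quench, call the result Km.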